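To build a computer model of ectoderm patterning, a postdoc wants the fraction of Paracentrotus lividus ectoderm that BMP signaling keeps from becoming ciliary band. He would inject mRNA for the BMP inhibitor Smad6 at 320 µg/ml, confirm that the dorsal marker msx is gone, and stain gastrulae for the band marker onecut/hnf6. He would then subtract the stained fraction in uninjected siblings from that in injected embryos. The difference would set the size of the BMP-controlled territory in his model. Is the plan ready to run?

The usual subtraction credits BMP with every newly stained cell, and at this dose that wrongly includes the ventral territory. In Paracentrotus lividus, smad6 mRNA above about 220 µg/ml suppresses Nodal targets too, so onecut/hnf6 occupies the whole ectoderm. His model would give BMP control of essentially everything outside the normal band. Missing msx offers no protection, since Nodal loss also removes it.

He should inject below about 180 µg/ml, where the band expands only dorsally, and add an in situ stain for chordin, a direct Nodal target. He should compare chordin with siblings shortly after swimming blastula, and msx at mesenchyme blastula or later. A usable batch has normal chordin and no msx. Diminished chordin calls for less mRNA or a morpholino against the BMP receptor Alk3/6. If both markers persist unchanged, he should check the transcript or increase the dose and restain.

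The arithmetic can stay. He should replace the 320 µg/ml injection and fit the model to gastrulae from batches that pass both stains.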